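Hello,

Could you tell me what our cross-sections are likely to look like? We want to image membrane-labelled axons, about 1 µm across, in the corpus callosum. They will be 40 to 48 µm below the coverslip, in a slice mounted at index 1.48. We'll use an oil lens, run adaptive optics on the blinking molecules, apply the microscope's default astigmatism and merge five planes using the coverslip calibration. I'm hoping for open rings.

Hello,

The part I'd question is using one encoding strength regardless of how far the light travels through the sample. A small optical mismatch adds up over a long path. Where height is read from a spot's outline, the uncorrected part of that error can make different heights look alike.

In your slice, higher-order spherical aberration will remain after the adaptive step and reduce the ellipticity that distinguishes an axon's roof from its floor. The calibration will place both too near the focus in each plane. Expect squashed profiles or disconnected slabs, under a top view that may look excellent. You might easily blame the fixation or the label.

To recover rings, the astigmatism has to rise with depth so that the calibration curve stays the same. Save a near-coverslip curve of width difference against z. Model the point spread function across 40 to 48 µm, leaving in whatever the mirror cannot correct, and select the amplitudes that reproduce it. Calculate these for your own optics and buffer, and add them after optimization. In a short trial, check that the same membrane coincides in overlapping planes and that the axon appears hollow.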